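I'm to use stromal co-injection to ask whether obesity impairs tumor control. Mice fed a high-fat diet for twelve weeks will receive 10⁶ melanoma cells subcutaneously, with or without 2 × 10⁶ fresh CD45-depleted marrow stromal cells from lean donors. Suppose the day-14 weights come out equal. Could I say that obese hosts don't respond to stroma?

I'd be explaining the loss of an effect without having shown that my dose produces it. A heavy dose feels safe, but responses to living cells can disappear as numbers go up. At two stromal cells per tumor cell, lean mice might show nothing either, and I'd be blaming obesity for my own recipe.

So no. This stroma's suppression can be plain at one per ten tumor cells, dwindle at one to one, and vanish at my planned ratio. That's unexplained, and inconsistent between labs, so I'll test it in lean mice first: 10⁶ tumor cells with ratios of 0, 0.1, 1 and 2, about twelve mice each, expecting most from 0.1. Once a dose repeats, I'll run lean and obese hosts side by side, each with and without stroma. If I'm ever left holding a null at 2, my next dose is 10⁵ cells.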